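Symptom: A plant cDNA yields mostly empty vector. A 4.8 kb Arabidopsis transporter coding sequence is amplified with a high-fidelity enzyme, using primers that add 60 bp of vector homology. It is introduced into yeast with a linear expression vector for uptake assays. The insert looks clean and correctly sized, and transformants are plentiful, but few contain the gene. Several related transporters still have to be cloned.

Most people first add more insert or pick more colonies. Neither repairs an insert whose homology arms are incomplete. Such a product migrates almost exactly like a whole one, while vector that closes without it still supports growth.

Diagnosis: Use diluted, purified insert as the template for a new PCR, with primers about 20 bases long matching the far end of each arm. Avoid the cloning primers, which regenerate the arms. Set up a water control and, where one exists, a confirmed clone. Product from the clone but none from the insert points to defective ends. No product from either means the assay needs attention. A positive result shows only that part of the preparation is intact.

Remedy: Return to the original cDNA template and switch polymerase, for example to PrimeSTAR GXL, even if its stated error rate is higher. Once the insert passes, transform about 50 fmol each of insert and vector. Sequence clones before measuring uptake.

This explanation has not been widely tested across inserts. Confirm that a greater proportion of colonies now gives both junction products.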